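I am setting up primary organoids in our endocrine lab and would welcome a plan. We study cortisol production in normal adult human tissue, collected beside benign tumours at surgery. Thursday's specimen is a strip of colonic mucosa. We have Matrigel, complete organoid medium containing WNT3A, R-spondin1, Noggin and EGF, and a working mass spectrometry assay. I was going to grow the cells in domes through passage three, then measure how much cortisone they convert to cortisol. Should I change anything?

Cortisol readings of this kind arise when cells convert supplied cortisone and release the product into the medium, so you first need a culture that survives expansion. Domes can fail at that stage when the source is adult human adrenal cortex. Those cells have little capacity to divide and rely on self-assembly, which gel probably restricts. Once embedded, they grow adherently and most are lost on splitting, making matrix-free suspension their default.

Your specimen is colonic mucosa. Its crypts contain stem cells that can each build an organoid, and matrix supports their growth. Keep your dome plan.

1. Wash the mucosa in cold PBS with antimicrobials, trim off the underlying tissue and cut it into small pieces.
2. Incubate the pieces in cold EDTA chelation buffer for 30 to 60 minutes, then shake or pipette them to release the crypts.
3. Inspect and count the crypts, pellet them gently and resuspend them in ice-cold Matrigel.
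4. Place a few hundred crypts in each 50 µL dome in a warm 24-well plate. Allow about 15 minutes at 37°C for setting.
5. Add 500 µL of complete medium per well, including 10 µM Y-27632 for the first two days. Feed every two to three days.
6. After seven to ten days, release the organoids in cold medium, fragment them and re-embed at about 1:3. Repeat through passage three, adjusting the split to their growth.
7. Wash the cultures into assay medium free of serum and other glucocorticoids. Add cortisone or vehicle, and include cell-free domes with cortisone as blanks.
8. Collect medium at fixed times, measure both steroids, subtract background cortisol and normalise to DNA content.

Expect the crypts to close into cysts within a day or two and to regrow after each split. If they do not, check crypt quality and WNT activity first.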